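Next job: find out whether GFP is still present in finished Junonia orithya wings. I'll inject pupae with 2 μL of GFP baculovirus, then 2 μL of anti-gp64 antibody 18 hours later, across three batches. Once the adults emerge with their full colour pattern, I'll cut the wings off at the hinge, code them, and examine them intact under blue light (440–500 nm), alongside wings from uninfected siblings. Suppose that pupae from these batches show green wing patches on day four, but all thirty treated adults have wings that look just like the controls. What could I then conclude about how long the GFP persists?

The day-four patches would show that GFP was made in the wings, but an adult wing is a very different thing to look into. By emergence, both surfaces are covered in overlapping scales containing melanin and other pigments. These absorb the blue light going in and the green light coming out, so a wing with GFP beneath its scales could look just like a control. Uninfected siblings only show me the background, and thirty wings would all share the same masking. Real loss is also possible, since much of the wing epithelium breaks down around emergence, but intact wings cannot separate the two explanations.

I should map the patches in individual pupae, then gently descale those regions in freshly emerged adults and image them beside descaled controls. An anti-GFP western blot of wing extracts, with fluorescent pupal wings as a positive control, would test for the protein regardless of pigment.

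As planned, I could conclude only that GFP lasts until at least day four. Whether it persists in adult wings would remain unknown.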